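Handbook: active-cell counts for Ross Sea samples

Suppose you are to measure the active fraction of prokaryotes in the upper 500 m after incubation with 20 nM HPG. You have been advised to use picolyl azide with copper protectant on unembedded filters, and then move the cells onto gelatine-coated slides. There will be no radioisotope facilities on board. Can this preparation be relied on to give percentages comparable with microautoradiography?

Yes. At these depths it typically agrees with microautoradiography to within a few percentage points.

1. Use the complete picolyl kit. This matters most, because standard azide registers only around half as many active Southern Ocean cells.
2. Keep agarose off the filter before clicking, because it doubles background in aged seawater.
3. Incubate each fixed wedge for 30 minutes, dark and at room temperature, in 300 µl of kit mixture containing 10 µM Alexa Fluor 488 picolyl azide and 2:1 CuSO4/protectant (2 mM copper). Rinse to remove free dye.
4. Dry the wedge face down on a slide coated with 3% gelatine, then peel. Glass reduces background about threefold in aged seawater.
5. Count cells before and after transfer to check recovery. Inspect the peeled filter, because fragments may exaggerate the count.
6. Image samples and controls killed before HPG addition at the same two-second exposure, so that their intensities are comparable.
7. Place the threshold where under 2% of killed cells are positive, score at least 800 DAPI-stained cells per replicate, and report the percentage above it as active.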